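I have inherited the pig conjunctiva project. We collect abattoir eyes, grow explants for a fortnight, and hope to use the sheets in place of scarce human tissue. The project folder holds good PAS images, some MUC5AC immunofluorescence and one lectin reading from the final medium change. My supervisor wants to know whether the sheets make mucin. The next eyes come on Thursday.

Everything in that folder could reflect mucin made inside the pig. Cells can keep staining and releasing it with no detectable MUC5AC message and hardly any full-size protein. I need a time course anchored to fresh tissue.

Thursday therefore matters most. I will isolate epithelium from each animal with dispase and freeze RNA and protein. Sister outgrowths get harvested on days 7 and 14, with the explants removed so that original tissue cannot contribute.

RT-qPCR comes first. I will try CYC1, ATP5B, RPL13A and TOP1 as references, checking their stability across fresh and cultured pig cells. ΔCq is MUC5AC Cq minus their mean. If efficiencies are near 100%, the fraction retained is 2^−(culture ΔCq − day-0 ΔCq). A negative counts only if the references and day-0 MUC5AC amplify.

Next I will run UEA-1 lectin assays on lysate and medium separately, keeping collection times identical and dividing by total cell protein. Both could fall between harvests while their ratio looks healthy, so I will follow each. The lectin also binds other glycoproteins.

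For specificity, I will blot reduced lysates from a 3–8% Tris-acetate gel and quantify MUC5AC at roughly 500 kDa upward, per microgram loaded. Bands at 100–200 kDa can linger, as can MUC2 and MUC6 proteins, so none of those will reassure me.

Images are only support. I will count round and elongated positive cells separately and add CK13 and MUC1. Elongated cells with these markers might be losing goblet identity, though that is unproven.

A pass needs quantifiable message, a clear smear, and both holding up, along with storage and secretion, through week two. I must also check against day 0, or an early collapse could resemble stability. The human evidence is thin and may not transfer, so pilot pigs will set my minimum levels and sister wells my tolerances. If the sheets fail, these bulk assays will not distinguish shutdown from overgrowth.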